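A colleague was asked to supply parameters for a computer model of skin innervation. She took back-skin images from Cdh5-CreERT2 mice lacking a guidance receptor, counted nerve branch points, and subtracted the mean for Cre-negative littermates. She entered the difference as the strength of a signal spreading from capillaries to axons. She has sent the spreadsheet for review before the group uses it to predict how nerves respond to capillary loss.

Counts like these reflect deletion in every cell where tamoxifen activated enough Cre. With Cdh5-CreERT2, that includes the VE-cadherin-expressing perineurium surrounding skin nerves. Receptor loss in this layer can alter branching, although how widely that holds across receptors is unknown. Her subtraction assigns the entire effect to capillaries, so the model could predict a response to vessel loss that never occurs.

The parameter should be relabeled as the effect of deletion in Cdh5-expressing cells. Scaling it by the endothelial share of labeled cells would not help, since a minority sitting directly on nerves could produce the whole phenotype.

She should first sort reporter-labeled cells and test receptor expression and loss outside endothelium, especially in the Krt19-positive, Pecam1-negative fraction. If those populations lack expression or retain the gene, an endothelial attribution becomes reasonable. Otherwise, the vascular term needs counts from a driver proven to leave perineurium intact. Krt19-CreERT can test the alternative, using branch points per labeled nerve, hair-cycle-matched reporter controls and follicle checks. Its sparse deletion means a negative result cannot justify setting the perineurial term to zero.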